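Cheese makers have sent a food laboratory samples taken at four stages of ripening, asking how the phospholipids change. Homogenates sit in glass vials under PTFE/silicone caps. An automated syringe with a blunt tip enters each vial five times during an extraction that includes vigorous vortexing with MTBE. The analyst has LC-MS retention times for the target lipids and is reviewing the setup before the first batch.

**1. What will the solvent extract besides cheese?**

It will extract polysiloxanes. Repeated punctures break the PTFE lining, so swirling MTBE reaches the silicone. These contaminants can suppress phospholipid signals.

**2. Which closure should replace these caps?**

Choose PTFE discs without backing, which should give roughly a hundredth of the siloxane signal. Although they do not reseal, they work if vials wait near 4°C and are processed quickly. Confirm the improvement with pierced, vortexed blanks.

**3. What else must change?**

Switch to a conical side-port needle, because blunt tips can core the discs and become blocked.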